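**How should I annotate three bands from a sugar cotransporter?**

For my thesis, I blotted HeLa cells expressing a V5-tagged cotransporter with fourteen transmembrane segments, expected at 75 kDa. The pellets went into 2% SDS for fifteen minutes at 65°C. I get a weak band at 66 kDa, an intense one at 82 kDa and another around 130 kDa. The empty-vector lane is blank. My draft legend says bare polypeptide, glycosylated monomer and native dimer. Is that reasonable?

**Accepted answer**

That legend risks presenting two preparation artifacts as biology and calling the real glycoprotein bare. Multipass proteins bind SDS atypically, so the glycosylated monomer may be your 66 kDa band. Direct SDS extraction with heat, even at 65°C, can put most of the protein into a distinct aggregate only about 25% higher. Aggregates need not smear or run at multiples of the monomer, and they would be missing from the vector lane as well.

Work through the following, giving most attention to step 4.

1. Divide a cell harvest in two. Freeze-thaw one portion with protease inhibitors and recover its membranes at 100,000 g for 30 minutes at 4°C.
2. Resuspend them in buffered saline containing 1% dodecyl maltoside and inhibitors. Extract overnight at 4°C, repeat the spin, and save the supernatant.
3. Add reducing SDS sample buffer to an aliquot and keep it on the bench overnight. Do not heat it.
4. Process the second portion with SDS and heat, and run both in neighboring lanes. Bands that build up under harsh treatment while lower ones drain away are probably aggregates. Use this to set the size cutoff for your protein.
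5. Incubate mild extract at 37°C, sampling from 0 to 2.5 hours. Aggregate bands should intensify with time.
6. Now test glycosylation with Endo H and PNGase F on mild extract denatured at 37°C. Run a mock digest to catch aggregation during incubation. A shift does not prove that a band is monomeric, because aggregates can be glycosylated.
7. Verify the candidate full-length band by mass spectrometry or antibodies to both ends, and compare it with endogenous protein if available. Smaller species seen mainly from one end may be cleavage products.

The 25% figure rests on limited evidence, and these tests do not establish what an aggregate contains. An upper band that survives gentle preparation unchanged may be a true modified form. Until you know, write "putative" and state how you extracted the cells.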